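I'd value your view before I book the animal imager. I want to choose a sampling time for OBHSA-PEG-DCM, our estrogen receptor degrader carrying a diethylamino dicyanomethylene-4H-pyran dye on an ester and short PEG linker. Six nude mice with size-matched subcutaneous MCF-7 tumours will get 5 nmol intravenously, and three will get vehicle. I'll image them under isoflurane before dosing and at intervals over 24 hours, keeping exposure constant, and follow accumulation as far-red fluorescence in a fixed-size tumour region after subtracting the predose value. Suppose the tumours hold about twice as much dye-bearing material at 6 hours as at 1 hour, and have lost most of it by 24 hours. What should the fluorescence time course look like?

The first thing I'd ask is whether brightness follows the amount of dye, or whether cleaving the ester switches it on. This dye gets its fluorescence from the diethylamino donor pushing charge towards the dicyanomethylene acceptor, and cutting an ester out on the linker leaves that system intact. Both conjugate and released dye should therefore count, which suits a question about total dye-bearing material.

Tissue will absorb some light, but the tumours are shallow and each mouse is compared with itself, so that loss should be roughly constant over a day. Predose subtraction removes autofluorescence, and the vehicle mice will show any drift. Dye in blood and overlying skin may add a little early signal, softening the rise.

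So I'd expect the corrected fluorescence to climb to roughly twice its 1-hour value at 6 hours, then fall most of the way to baseline by 24 hours, with vehicle staying near zero. Of those three times, sample at 6 hours.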